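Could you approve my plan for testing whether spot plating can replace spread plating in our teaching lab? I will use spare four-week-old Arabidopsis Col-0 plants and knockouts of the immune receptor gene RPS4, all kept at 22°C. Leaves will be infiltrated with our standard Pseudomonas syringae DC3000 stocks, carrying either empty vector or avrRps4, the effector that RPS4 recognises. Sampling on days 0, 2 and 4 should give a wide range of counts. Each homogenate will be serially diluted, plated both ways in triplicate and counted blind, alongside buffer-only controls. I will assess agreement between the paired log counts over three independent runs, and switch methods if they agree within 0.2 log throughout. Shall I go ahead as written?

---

Let's see whether anything here could make the two methods look falsely alike or falsely different. The plants catch my eye first. From what I know of Col-0, a second receptor pair, RPS4B with RRS1B, also recognises AvrRps4, so your knockout may keep much of its resistance. That would matter if you were testing immunity. Here, though, the plants only supply bacteria at different densities, and day 0 samples against later empty-vector infections should span several logs regardless. That objection goes.

What about the homogenate itself? It carries leaf debris and potentially inhibitory plant compounds, and a spot concentrates those on a smaller patch of agar. The effect would be strongest in the least diluted samples, probably those from day 0. But your comparison includes those samples, and such a difference would be a real weakness of spot plating that you want to detect. The same goes for colonies merging within a spot, or cells being lost on a spreader.

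Then there is the plasmid. Some bacteria may lose it in the leaf, which would lower counts on selective agar, but both methods draw on the same population, so on the same medium that cancels. A shared dilution error cancels too, which is appropriate when plating is the only step you intend to change. Buffer controls will reveal contaminated diluent, and blind counting limits wishful reading of crowded spots.

Could chance alone break your limit? Three spots of about twenty colonies give sixty in total, which means a counting error near 0.06 log, and the spread plates will usually contribute less. A 0.2 log difference is roughly three standard errors at those counts. Sparse spots could produce an occasional miss, so demanding agreement throughout is strict, but it errs towards keeping a method that already works. You are also assessing paired agreement, so a wide range cannot flatter the result as it would a correlation.

Yes, go ahead as written. I am fairly confident that three independent runs of this design will tell you whether the teaching lab can switch.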